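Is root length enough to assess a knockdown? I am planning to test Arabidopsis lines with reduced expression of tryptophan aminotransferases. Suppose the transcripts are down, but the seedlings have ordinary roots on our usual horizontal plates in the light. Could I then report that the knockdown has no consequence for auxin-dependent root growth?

No, because the genuine biosynthesis mutant *wei8-1* would pass that test too. Its gravitropism fails badly and its meristems degenerate when it goes from darkness to light on vertical, firmer plates, where wild type does fine. That is worth trying on your knockdowns.

Use pH 6.0 medium containing 4.33 g/L Murashige and Skoog salts, 1% sucrose and 1% agar. Chill seeds at 4 °C for three days, sow rows of 20–30 on the surface alongside wild type and *wei8-1*, and light them for two hours. Grow them vertically at 22 °C, three days dark and then four in continuous light. Score vertical drop divided by root length, plus the share of degenerated tips after propidium iodide staining.

Then look at the controls first. If they resemble each other, verify the seed stock and repeat. If they separate and your lines are defective, measure auxin or attempt rescue, since transport and signaling faults can look alike. If they separate and your lines are normal, report no detectable defect, allowing for a deficit smaller than that of *wei8-1*.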